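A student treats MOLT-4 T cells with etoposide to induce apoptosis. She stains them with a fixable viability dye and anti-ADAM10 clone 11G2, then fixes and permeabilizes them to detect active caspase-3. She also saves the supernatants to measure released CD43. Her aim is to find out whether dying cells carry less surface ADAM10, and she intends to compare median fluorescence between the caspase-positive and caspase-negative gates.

**1. Would dim staining in the caspase-positive gate show that ADAM10 has left the surface?**

No. Apoptotic T cells can turn almost 11G2-negative while ADAM10-dependent shedding rises. Exposed phosphatidylserine probably pulls the disintegrin domain, which 11G2 binds, against the membrane, although this mechanism is inferred rather than proven. Her files show epitope accessibility and leave abundance undetermined.

**2. Could an isotype control or her supernatants settle the question?**

Neither could. Subtracting background cannot recover a hidden epitope, and CD43 release reflects enzyme activity, which can change independently of enzyme amount.

**3. What should she measure?**

She should sort intact annexin V-positive and annexin V-negative cells and label equal numbers on ice with membrane-impermeant biotin. After quenching, lysis and streptavidin capture, she should immunoblot mature ADAM10 under denaturing conditions, with no-biotin and cytosolic-protein controls. For both blot and flow data, she calculates R = (apoptotic signal − apoptotic background) / (live signal − live background). A much lower R with 11G2 supports masking, whereas matching decreases support real loss.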